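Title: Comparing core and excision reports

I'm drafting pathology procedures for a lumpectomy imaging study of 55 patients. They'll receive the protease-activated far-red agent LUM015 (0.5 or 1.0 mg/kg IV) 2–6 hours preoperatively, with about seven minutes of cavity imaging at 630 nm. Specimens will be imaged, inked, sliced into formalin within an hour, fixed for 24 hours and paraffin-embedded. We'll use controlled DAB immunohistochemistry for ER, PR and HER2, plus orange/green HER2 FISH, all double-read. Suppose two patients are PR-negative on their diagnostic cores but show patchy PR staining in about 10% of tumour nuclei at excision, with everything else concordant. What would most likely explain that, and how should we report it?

PR expression is often patchy, and a core samples so little tumour that it can easily miss staining in 10% of nuclei. Your ischaemic and fixation times are within accepted limits.

Could residual LUM015 contribute? It would have to create brown nuclear staining, but DAB is deposited by antibody-linked peroxidase and read in brightfield, where a trace of far-red fluorophore contributes nothing. Its emission also lies beyond the orange and green FISH channels, and a few minutes of red light should not alter antigens or DNA. The concordant ER and HER2 results fit with this.

The likeliest explanation is therefore intratumoral heterogeneity with limited core sampling. After the usual review of slides and controls, report both excisions as PR-positive, since they exceed the 1% threshold, giving the percentage (about 10%), intensity and patchy distribution. Cite the negative core results, comment that the difference most likely reflects sampling, and pass the updated status to the treating team.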